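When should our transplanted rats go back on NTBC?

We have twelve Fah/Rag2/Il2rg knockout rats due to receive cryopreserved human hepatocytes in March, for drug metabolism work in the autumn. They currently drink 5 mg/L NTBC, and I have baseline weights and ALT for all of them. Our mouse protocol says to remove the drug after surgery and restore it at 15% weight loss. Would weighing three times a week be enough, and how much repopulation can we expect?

Your hosts are rats, but your rescue rule comes from mice. Rats survive only about ten days without NTBC, and their weight does not reliably track liver injury, so even daily weighing tends to rescue too late. A continuous low dose also kills within weeks. Limit injury by date:

1. Give retrorsine, 30 mg/kg intraperitoneally, two weeks before surgery to block host hepatocyte proliferation.
2. One week before surgery, begin **7 days at 0.2 mg/L NTBC, then 4 days at 5 mg/L**.
3. Infuse 2.5 million hepatocytes through the portal vein.
4. Repeat the cycle throughout, with dated bottle changes.

Weight loss or illness still justifies early rescue or euthanasia. Looking well never justifies delay, since nine-day injury phases can kill about half the animals.

The evidence is thin, and scheduling's separate contribution is unmeasured, so first check survival, enzymes and fibrosis over repeated cycles in a few untransplanted rats. Follow grafts by serum human albumin and confirm with human-marker staining of whole sections from three lobes. Good grafts may reach roughly a third of the liver by seven months.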